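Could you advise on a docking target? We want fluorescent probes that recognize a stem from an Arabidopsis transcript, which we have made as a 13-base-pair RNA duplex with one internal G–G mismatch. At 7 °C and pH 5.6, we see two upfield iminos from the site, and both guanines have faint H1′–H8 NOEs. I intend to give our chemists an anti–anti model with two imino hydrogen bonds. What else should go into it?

Hold off on docking, because that model could present the wrong base edges to your probes. Your observations also fit a Hoogsteen pair alternating between syn–anti and anti–syn. That motion can smear out the strong syn NOE, while your chilled, acidic buffer can preserve an unbonded imino signal.

First, redraw the pair with the anti base donating from its imino to O6 and from its amino to N7 of the syn base. Leave the syn imino free, and discard distances derived from broadened peaks.

Next, and most importantly, order the duplex with one mismatched residue replaced by N1-methylguanosine, which blocks imino donation and is accommodated in syn. Run an aromatic carbon–proton HSQC. Syn is supported by a C8 roughly 4 ppm downfield of the stem's anti guanines, together with an H1′–H8 NOE nearly matching cytosine H5–H6.

Then overlay the imino spectra. Expect to lose the syn signal with little movement elsewhere. This trapping approach rests on only a few short duplexes, so take broader changes seriously.

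If everything agrees, give your chemists a separate model for each orientation.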